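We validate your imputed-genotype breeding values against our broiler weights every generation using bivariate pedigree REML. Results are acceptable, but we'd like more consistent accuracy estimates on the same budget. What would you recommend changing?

I'd first replace the separate analysis of each generation with a rolling analysis of the latest three or four. Genetic correlations from single generations are noisy, and pooling four similar cohorts roughly halves the standard error with no new data.

Keep the bivariate model, and use the breeding value each bird received before its own weight or its contemporaries' weights entered training. Fit generation for the score, and hatch, sex and age for weight. Estimate a residual variance for the score too, because imputation and pedigree errors create variation that doesn't follow the recorded pedigree. If birds have both a score and a weight, also estimate the residual covariance so that shared errors aren't counted as genetic.

After that, I'd make these changes in order:

- Include a maternal environmental effect for weight if you don't already. Egg size and dam age affect broiler growth and can otherwise inflate the genetic variance.
- Spread the same genotyping across more families, sampling at random within sire, sex and hatch. A few large families give unstable estimates, and choosing only heavy birds biases them.
- Keep all weights in the analysis, including those of ungenotyped and unselected birds, so REML can account for selection.
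- Keep imputation quality steady by prioritising breeding parents for your high-density genotyping. You can monitor it at no lab cost by masking some of those birds to the low-density panel and imputing them with their full genotypes left out of the reference. Track the score's heritability too, and check parentage, sample identity and imputation if it is clearly below 1.

If you need a figure for each generation, correlate the scores with adjusted weights and divide by the square root of the pooled heritability of weight, bootstrapping sire families for an interval. This is also a useful fallback when REML struggles. If inflation or bias is the bigger concern, use the LR method, which compares predictions before and after new weights are added.

Before changing any sampling, plot your past estimates with their standard errors. If about two thirds lie within one standard error of the average, the variation is mostly sampling noise and pooling is appropriate. A trend, or a step after a panel or training update, means those periods should be reported separately.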